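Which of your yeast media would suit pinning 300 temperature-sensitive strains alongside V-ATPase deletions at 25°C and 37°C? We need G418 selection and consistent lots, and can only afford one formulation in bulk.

I'd buy standard, unbuffered YPD (1% yeast extract, 2% peptone, 2% glucose). I don't sell media, but any major supplier's version should suit, so ask for a sample and reserve enough of that lot for the whole screen. Broth powder with agar added separately at 2% covers your liquid cultures too. At 50 g per litre, a kilogram makes about 500 rectangular plates of 40 ml each.

The main compromise is pH. V-ATPase deletions grow best around pH 5 to 5.5 and fail near 7.5, whereas G418 loses potency in acid. Plain YPD, usually pH 6 to 6.5, allows both, although the deletions will make smaller colonies. Add G418 at 200 µg/ml of active drug once the agar has cooled to about 55°C. If the deletions struggle, buffer the same base to pH 5.5 with 50 mM MES and retest G418 at 200 to 400 µg/ml.

Buffering can also mask temperature sensitivity: glc7-12 and rsp5-1 grow at 37°C on YPD buffered to pH 5 with potassium succinate and phosphate. Other alleles and buffers may differ, so if you buffer, first pin all 300 on plain and buffered plates at both temperatures to see which stay sensitive.

Before committing, pin a G418-sensitive wild type, a healthy kanMX strain, two vma deletions and a few temperature-sensitive strains on the sample lot at both temperatures. Pin twice in succession, because carried-over cells can look like growth. Check especially that the deletions grow well enough at 37°C for you to measure a further defect.

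I'd choose differently if you need dropout selection, as in SGA. In that case, buy yeast nitrogen base without amino acids or ammonium sulfate, then add glucose, your dropout mix and 1 g/l monosodium glutamate, since ammonium sulfate undermines G418 selection. It varies less between lots, but growth is slower.

For the screen itself, select on G418 at 25°C, then pin onto drug-free plates from a single pour for the temperature comparison, which saves your most expensive ingredient. Fill the border with a control strain to limit edge effects, and bag the 37°C plates loosely so they don't dry out.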